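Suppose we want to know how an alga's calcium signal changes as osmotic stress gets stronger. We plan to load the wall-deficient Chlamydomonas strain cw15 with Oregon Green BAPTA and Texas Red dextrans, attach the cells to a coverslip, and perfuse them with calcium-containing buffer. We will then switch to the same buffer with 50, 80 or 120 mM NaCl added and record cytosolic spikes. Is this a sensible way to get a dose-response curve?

Whenever you see cw15 and calcium imaging together, ask what is coming down the perfusion line. If it is nearly pure water, you have trouble. Dye-loaded cw15 cells on glass show no detectable cytosolic spikes under that hypo-osmotic shock, although about half or more of walled cells do. For that job you would fetch CC1021 or CC125.

Now look at our line. We are adding sodium chloride, with calcium present outside the cell. For salt, the order of the strains is reversed: cw15 spikes at much lower concentrations than walled CC1021. Its response is graded from 50 to 120 mM, which is just the range we picked. Changing to the walled strain would make our curve harder to obtain.

So keep external calcium the same in every solution, use a fresh coverslip for each exposure, and include a buffer-to-buffer switch as your zero. Follow the green-to-red ratio in each cell body and plot the response against NaCl concentration. The plan is sound, and we run it with cw15.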